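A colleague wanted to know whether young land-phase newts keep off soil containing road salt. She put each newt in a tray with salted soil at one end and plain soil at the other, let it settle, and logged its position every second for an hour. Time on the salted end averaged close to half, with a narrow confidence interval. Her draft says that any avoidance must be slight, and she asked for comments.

Most people would start with an hour of close tracking too, but her result is inconclusive. Animals that are still exploring or sitting motionless can average 50% on ground they clearly avoid over a day. Her interval describes that hour and puts no limit on later avoidance. She should record for about 24 hours, with infrared at night, and test the newts' individual percentages against 50%. One position every 15 minutes will do, since duration matters far more than frequency. Nobody can assume newts settle within a day, so she should continue if the cumulative percentage is still drifting.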